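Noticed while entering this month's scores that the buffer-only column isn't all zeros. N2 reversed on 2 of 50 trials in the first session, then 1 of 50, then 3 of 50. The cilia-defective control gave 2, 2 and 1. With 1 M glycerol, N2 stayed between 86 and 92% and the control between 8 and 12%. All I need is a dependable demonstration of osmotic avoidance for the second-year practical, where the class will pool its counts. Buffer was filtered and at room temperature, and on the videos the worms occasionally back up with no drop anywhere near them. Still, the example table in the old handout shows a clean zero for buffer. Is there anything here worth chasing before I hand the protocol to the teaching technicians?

No, there's nothing to chase, and the protocol is ready to hand over. Worms reverse spontaneously, as your videos show, so a few will happen to do it within the scoring window. Your buffer rates are 4% for N2 (6 of 150) and about 3% for the control (5 of 150), which is ordinary background. Against that, roughly 90% versus 10% with glycerol across three sessions is a very dependable demonstration.

The zero in the old handout could easily be a small sample or an idealised example. I'd replace it with your own numbers and add a line such as "Expect occasional reversals with buffer, usually under 10%, and record them all." Otherwise students may discard perfectly good observations to match the table.

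For the technicians, write down the worm age, plate drying time and time off food that you used, and define a response, for example backing up within four seconds of contact if that matches your scoring. A quick run the day before should give N2 roughly 80% or more with glycerol, with the control and buffer far below.

Expect the class's gap to be somewhat narrower, because beginners sometimes hit the worm with the drop. A few practice drops and one of your videos will help, and recording counts by group before pooling makes swapped tubes easy to spot.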